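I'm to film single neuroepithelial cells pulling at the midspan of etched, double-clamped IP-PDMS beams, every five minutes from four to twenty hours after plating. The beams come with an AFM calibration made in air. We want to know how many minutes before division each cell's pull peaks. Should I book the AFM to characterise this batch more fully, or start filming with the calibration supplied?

The spring is calibrated in one environment and read in another. A slender part held at both ends can change stiffness with its surroundings, probably because built-in tension changes, and every force then inherits the error. Beams like these can be about six times softer once immersed, so my nanonewtons could be far too high. Models without prestress wouldn't rescue them, since they fall three to eight times below the wet stiffness.

But that does harm only if the answer depends on the size of the force, and I've been asked for a time. Dividing a whole trace by six leaves its peak in the same frame. Nor should the scale drift while I film, because stiffness holds steady in warm medium from the first hour through two days.

I'll start filming, find each cell's frame of greatest deflection, and report the interval from there to division.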